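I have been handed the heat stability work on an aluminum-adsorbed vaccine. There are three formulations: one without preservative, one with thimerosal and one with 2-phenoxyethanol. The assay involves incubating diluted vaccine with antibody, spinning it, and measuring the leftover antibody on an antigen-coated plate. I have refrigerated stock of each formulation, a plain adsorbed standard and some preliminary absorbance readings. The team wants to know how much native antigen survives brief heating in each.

What actually reaches my plate? The spin removes aluminum, but dissolved preservative stays with the antibody. Thimerosal can lower the maximum optical density (OD) and change the slope without any heating, probably by harming the coating antigen or antibody. Since low OD means more antigen here, using the plain standard could flatter that formulation. I don't know by how much, and dividing by a starting value need not fix curves of different shapes.

So my central decision is that each formulation gets its own unheated reference.

First, I will set coating and antibody levels by checkerboard titration and choose 1.5- to 2.2-fold dilution steps spanning the curve.

Second, I will fit the unheated formulations freely and compare plateaus and slopes. I expect little distortion from 2-phenoxyethanol at up to 1%, but I will share a standard only where the curves coincide.

Third, I will hold references at 4 °C with identical antigen, adjuvant, buffer and preservative, and dilute them alongside their heated partners.

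Fourth, I will block everything 1:1 in casein with 0.05% Tween-20 for an hour, dilute serially, add antibody and rotate overnight at 4 °C. After three minutes at 1,600 × g, the supernatants go onto the plate.

Fifth, I will fit each reference to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x as nominal antigen concentration. Its plateaus and slope get fixed for its own formulation only. Percent remaining is then 100 × reference EC50/sample EC50.

Finally, I need heated samples to follow their reference's shape, known dilutions to recover at 80–120%, and relative standard deviations to stay within 20% in every formulation. I will establish quantification limits and keep comparisons within one run, since results shift between days.

Support for this approach is limited to short heating on aluminum phosphate, so I must repeat these checks on our material.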